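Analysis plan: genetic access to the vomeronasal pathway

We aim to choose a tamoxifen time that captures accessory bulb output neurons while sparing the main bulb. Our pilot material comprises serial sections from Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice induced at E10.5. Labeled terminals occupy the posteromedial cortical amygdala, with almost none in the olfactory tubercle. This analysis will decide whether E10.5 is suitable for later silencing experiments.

The decision will rest on whether main bulb labeling stays absent with a reporter shown to display it. The pilot reporter barely shows main bulb mitral axons, so cells invisible in our sections could still express a silencing transgene. Additional pilot animals would share that blind spot.

We will first map recombination across induction times with the directly Cre-dependent nuclear reporter Tau-mGFP-nLacZ. We will then test both TRE-tdTomato-sypGFP and ROSA26-TRE-mGFP at E12.5, the peak of mitral tagging. A reporter that fails to show mitral axons then will not be used to exclude them at any time.

Next, we will repeat E10.5 tracing with ROSA26-TRE-mGFP, holding drivers, dose and collection age constant. For each subtype and reporter, we will calculate density (labeled cells divided by layer length) and composition (subtype count divided by all labeled cells). Membrane GFP may undercount accessory cell bodies, so neither reporter will supply a correction factor.

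If either reporter reveals a projection traceable to labeled main bulb mitral cells, after excluding processes of local neurons in the target, we will classify E10.5 tagging as mixed.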